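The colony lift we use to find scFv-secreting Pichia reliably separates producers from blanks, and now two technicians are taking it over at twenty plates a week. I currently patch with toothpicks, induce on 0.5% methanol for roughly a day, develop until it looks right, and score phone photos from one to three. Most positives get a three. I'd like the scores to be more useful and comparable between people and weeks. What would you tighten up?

I'd fix development first, because mostly threes suggests the colour is saturating, and stopping by eye hides real differences.

1. Run a trial at 2, 5, 10 and 20 minutes, then adopt a time at which strong producers are still darkening. If they saturate immediately, shorten membrane contact. Lowering methanol may not help on buffered complex agar, where strong producers can stain fully even with none added, probably because a little AOX1 activity is enough to saturate the stain.
2. Put a twofold dilution series of purified scFv or pooled supernatant on every membrane, using frozen single-use aliquots. Include a nonproducer as your negative control and a medium producer on every plate.
3. Replace toothpick patches with duplicate 3 µL spots at OD600 1 on a fixed grid. Pinning from saturated 96-well cultures is quicker for large numbers.
4. Fix induction at 24 hours, and write down the temperature, membrane contact time, antibody dilutions and washes. Use fresh plates, since methanol evaporates.
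5. Photograph growth before washing, so large patches aren't mistaken for good secretors.
6. Scan dried membranes on a flatbed with automatic corrections off. Report background-subtracted ImageJ intensity relative to the standards, or score by the nearest matching standard dot.

Before handing over, have both technicians independently process the same clones, aiming to agree within one dilution step. Repeat any membrane whose controls fail, and confirm the best clones in liquid culture, since lifts only give a rough ranking.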